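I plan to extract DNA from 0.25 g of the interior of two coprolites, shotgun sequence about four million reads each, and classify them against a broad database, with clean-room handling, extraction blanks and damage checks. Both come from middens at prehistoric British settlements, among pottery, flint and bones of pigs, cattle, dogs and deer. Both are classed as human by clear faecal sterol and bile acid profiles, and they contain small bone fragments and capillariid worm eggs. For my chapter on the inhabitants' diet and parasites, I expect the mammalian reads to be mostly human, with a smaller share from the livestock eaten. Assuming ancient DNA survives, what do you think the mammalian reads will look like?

Let's see what could decide this. Modern human contamination should be caught by your blanks and damage checks. Four million reads is shallow, but even 0.1% mammalian DNA gives four thousand, enough to identify a dominant species. Shed gut cells should usually outweigh digested meat, so it mostly comes down to who produced these.

The lipids say human, and they separate humans from ruminants and pigs well. But there were dogs on these sites too. Would the test work as well on them? Dogs make little coprostanol, so ordinarily it would. A dog that eats human faeces, though, swallows the human sterols and passes them on. Bile acids don't reliably rescue us, because dogs share the main human ones and would be swallowing those too. So a scavenging midden dog could give a clear human profile.

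Does anything else break the tie? Capillariid eggs can pass through anyone who eats infected offal, so they don't. People swallow some bone, but dogs do so routinely. And digested bone supplies calcium phosphate that mineralises faeces, so dog droppings are much likelier to survive as lumps in a British midden. Picking intact, bone-bearing coprolites has already favoured dogs, and such a dog would be adding its own fresh cells to partly digested human material.

I can't exclude a human producer, but I'd expect mostly dog reads in at least one and quite possibly both, with smaller shares of pig or cattle and perhaps some authentically ancient human DNA. Sequence them as planned, but map competitively against dog, human and livestock genomes, assessing damage for each species, before treating either as evidence of the inhabitants' own diet and parasites.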